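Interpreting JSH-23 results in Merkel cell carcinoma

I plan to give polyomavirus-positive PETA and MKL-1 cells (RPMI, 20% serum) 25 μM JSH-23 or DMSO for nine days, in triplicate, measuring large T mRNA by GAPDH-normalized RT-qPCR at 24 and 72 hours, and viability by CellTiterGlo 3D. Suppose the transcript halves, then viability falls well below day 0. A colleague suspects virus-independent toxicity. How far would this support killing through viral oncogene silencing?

Let's draw two routes from the drug to cell loss. In one, JSH-23 lowers T antigen expression, and the cells die because they depend on it. In the other, it harms the cells through host NF-κB inhibition or an off-target effect, and the transcript falls alongside. Both lines carry the virus, so both routes predict our result.

How seriously should we take the second route? A concentration of 25 μM is ordinary for JSH-23, and 20% serum may lower free drug, so we needn't assume indiscriminate poisoning. But nine days is a long exposure, and NF-κB regulates host survival genes. A net loss of only about 10% a day would leave us at roughly 40% of the starting signal. That is entirely plausible, and DMSO cannot control for it. The earlier transcript drop helps only a little, because stress can alter transcription days before ATP falls.

Next we ask whether halving the transcript is enough. These tumour cells generally need T antigens, which makes our hypothesis credible, but partial depletion might only slow or arrest growth. We haven't measured large T or small T protein. A signal well below day 0 suggests cell loss, although smaller, arrested cells also contain less ATP, so we would want a direct death marker.

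We could therefore say that JSH-23 lowers large T mRNA before reducing viability. That is consistent with killing through viral silencing, but it is weak evidence for causation, and our colleague's explanation remains open until tested. We should run virus-negative Merkel lines and normal cells for the same nine days across several doses. If they are spared, general toxicity becomes unlikely. The decisive test is to restore large T and small T from a promoter unaffected by the drug. Substantial rescue would support our mechanism, whereas unchanged killing with both proteins maintained would support our colleague.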